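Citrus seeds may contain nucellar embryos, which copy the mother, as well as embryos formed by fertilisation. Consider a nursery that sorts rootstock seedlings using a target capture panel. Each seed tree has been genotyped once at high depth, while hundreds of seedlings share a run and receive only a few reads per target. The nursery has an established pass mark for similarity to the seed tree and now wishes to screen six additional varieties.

A pass mark reflects the background error of the varieties used to set it. Another genotype may disagree with its own reference often enough that nucellar seedlings appear to carry pollen alleles. Keeping the panel, depth and ploidy constant does not rule this out. How often it happens is unknown, so each new tree needs a direct check.

Carry one to three aliquots of each tree's DNA through library preparation and capture with its seedlings, at seedling depth. Include known nucellar and hybrid plants. Calculate matches at the tree's homozygous and heterozygous sites separately, using at least 50 confident sites per class.

Next, graph the aliquots by tree. Where they agree with established controls, retain shared limits. Where they sit lower, estimate separate fifth-percentile limits, testing for a depth effect and allowing for true clones scoring slightly below maternal DNA at heterozygous sites.

Seedlings clearing both limits are probably nucellar, although each limit excludes about 5% of clones. Never discard an entire seed lot before learning whether its own mother would pass.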